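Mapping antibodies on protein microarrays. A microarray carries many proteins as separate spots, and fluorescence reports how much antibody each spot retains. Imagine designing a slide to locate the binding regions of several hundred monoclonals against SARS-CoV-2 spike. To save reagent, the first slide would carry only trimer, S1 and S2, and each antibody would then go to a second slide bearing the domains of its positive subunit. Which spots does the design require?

Print the domains on the first slide, and read them for every antibody. Like an ELISA well, a spot reports only the epitopes available on one immobilized preparation. In ELISA, an antibody can recognize the trimer and N-terminal domain while missing S1, which includes that domain. The examples all involve the same two commercial fragments, so look for the pattern on your own slides before assuming it is common.

Print at matched molarity, compare direct attachment with tag capture, and include a control antibody that binds both domain and subunit. A bright control spot demonstrates protein, but cannot vouch for a different epitope.

Why should a larger fragment fail? There are only conjectures at present. S1 may mask the site or be glycosylated differently, or its preparation, orientation or surface density may be responsible.

If tag capture recovers the subunit signal, adopt that surface. If only the domain and trimer light up, retain the domain as a lead, and assign it when knockouts and competition on intact spike agree.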